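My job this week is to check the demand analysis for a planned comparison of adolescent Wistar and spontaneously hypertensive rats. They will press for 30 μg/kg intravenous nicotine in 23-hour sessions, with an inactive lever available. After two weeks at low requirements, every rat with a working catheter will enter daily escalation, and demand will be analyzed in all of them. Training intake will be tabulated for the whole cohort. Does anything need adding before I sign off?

What could distort the sample behind these curves? I know that some adolescent rats take plenty of nicotine at one or two presses per infusion without reliably favoring the active lever, and then discriminate once the requirement climbs. That causes trouble when lever preference is the ticket into escalation. Those rats disappear, the demand estimates describe only early discriminators, and the strain comparison partly reflects when preference was scored.

So I look at what gets a rat into escalation here. It needs a working catheter and nothing else. The analysis uses the same rule, so no preference filter creeps back in when the curves are fitted. A rat that presses both levers equally during training will supply demand data just as its neighbors do.

A special provision for retaining high-intake rats would therefore retain nobody extra. I also have no need for an intake cutoff to decide who advances. The outcome is demand across all rats with working catheters, and training intake is already covered. I'll sign off on the protocol as written.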